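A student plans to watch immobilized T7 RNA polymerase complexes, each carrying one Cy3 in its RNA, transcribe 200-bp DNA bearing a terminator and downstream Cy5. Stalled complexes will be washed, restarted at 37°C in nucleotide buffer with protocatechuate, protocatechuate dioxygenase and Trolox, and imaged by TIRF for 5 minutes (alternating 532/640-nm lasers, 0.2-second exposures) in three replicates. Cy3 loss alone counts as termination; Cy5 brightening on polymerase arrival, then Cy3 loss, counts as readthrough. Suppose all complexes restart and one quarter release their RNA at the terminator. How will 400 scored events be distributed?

Each Cy3 can disappear by release at the terminator, release after runoff, or bleaching. Bleaching before polymerase arrival would mimic termination, while a bleached Cy5 would hide readthrough. The relevant window, however, is much shorter than the five-minute movie, because T7 polymerase crosses this template within seconds of restarting. With oxygen scavenging and Trolox, dye lifetimes are typically on the order of minutes, so perhaps a few percent would be lost in time to matter. Later Cy3 bleaching cannot reclassify a complex that has already shown brightening, and direct 640-nm excitation identifies missing or bleached Cy5 for exclusion.

Arrival could also be missed between Cy5 frames, which come about 0.4 seconds apart. Missing a tenth of arrivals would raise apparent termination to roughly 33%. The signal depends on residence at the DNA end, though, where polymerase tends to linger before runoff, so it should usually outlast the brief elongation transit. A terminator-free template would measure any shortfall.

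The expected distribution is therefore about 100 termination events showing Cy3 loss alone and 300 readthrough events showing Cy5 brightening followed by Cy3 loss. Counting variation is about nine events either way as one standard deviation, and misclassification should add only slightly to termination.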